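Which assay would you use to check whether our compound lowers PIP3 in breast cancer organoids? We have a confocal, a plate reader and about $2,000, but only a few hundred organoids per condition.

I'd measure phospho-Akt Ser473 and total Akt by AlphaLISA or HTRF, or luminescent Lumit if your reader supports neither. It's indirect, but your material is probably insufficient for a PIP3 ELISA. Get quotes first, since two kits could consume your budget.

1. Titrate lysate, starting around 50 organoids per well.
2. Treat for one hour with vehicle, compound or 1 µM pictilisib as a positive control.
3. Remove the matrix quickly on ice and lyse in 25 to 50 µL with phosphatase inhibitors.
4. Compare phospho to total ratios across three independent cultures.

Whole-mount phospho-Akt staining is cheaper, though noisier. If your compound might inhibit Akt or mTORC2 directly, confirm with a Grp1-PH reporter on the confocal, because phospho-Akt could fall without PIP3 changing.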